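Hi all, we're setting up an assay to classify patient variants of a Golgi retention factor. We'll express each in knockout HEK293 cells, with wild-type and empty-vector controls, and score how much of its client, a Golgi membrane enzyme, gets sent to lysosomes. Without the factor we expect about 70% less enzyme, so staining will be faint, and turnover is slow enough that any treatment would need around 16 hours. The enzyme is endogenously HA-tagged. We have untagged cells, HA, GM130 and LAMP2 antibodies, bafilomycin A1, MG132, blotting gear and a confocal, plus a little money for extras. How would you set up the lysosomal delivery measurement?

Enzyme that reaches lysosomes is degraded along with its HA tag, so the population you want to measure is largely invisible. A blot of total HA would show loss without showing where it happened. Seeing delivery requires preserving the enzyme after arrival, for about 16 hours, without changing how it gets there.

Bafilomycin would block degradation, but the V-ATPase it inhibits also acidifies the Golgi and endosomes. Golgi enzyme retention and onward sorting can depend on that acidity. Over 16 hours, the drug could displace the client even with wild-type factor present, or stall it before it reaches lysosomes, making benign and damaging variants look alike. Controls treated the same way would not recover that lost distinction. MG132 is no substitute, since it mainly targets the proteasome, depletes the free ubiquitin used in endosomal sorting, and could stabilize misfolded patient variants enough to make them appear functional.

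Leupeptin, E-64d and pepstatin A inhibit lysosomal proteases directly while leaving organelle pH largely intact, and they are inexpensive. Prolonged treatment can enlarge lysosomes, which argues for measuring HA intensity within them rather than overlap area. Protection may be incomplete, but the accumulating enzyme should give the strongest lysosomal signal in precisely the cells that were faintest. Your untagged cells, treated identically, will account for nonspecific staining and any added autofluorescence from loaded lysosomes.

Buy the protease inhibitors and treat each variant, wild type and empty vector with the cocktail or vehicle for 16 hours. Stain for HA, LAMP2 and GM130, collect confocal stacks at fixed settings, and measure the fraction of background-subtracted HA in LAMP2-positive structures outside the Golgi mask. Score the increase over vehicle, scaled between wild type and empty vector. Run those two controls first, proceeding to the variants if they separate clearly and adding HA signal amplification if staining remains too close to background.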